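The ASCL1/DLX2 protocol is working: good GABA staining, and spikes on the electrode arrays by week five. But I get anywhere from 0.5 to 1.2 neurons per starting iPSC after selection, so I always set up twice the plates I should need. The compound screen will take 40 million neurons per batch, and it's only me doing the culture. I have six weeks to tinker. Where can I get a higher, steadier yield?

Your best bet is a banked, preselected iPSC population in which every cell carries both factors and rtTA. If you currently infect each batch, variable co-transduction is the likeliest source of that spread. I'd also freeze young neurons, so the screen never depends on a single run.

Count sister wells the day after seeding, before and after selection, and after replating. The step where good and bad runs diverge tells you which fix matters.

1. Loss during selection suggests uneven delivery or silencing. Make a piggyBac pool with inducible ASCL1 and DLX2 and constitutive resistance, allowing three to four weeks to select and bank it. If you already have a stable line, return to an early passage and retitrate the antibiotics, starting at least 24 hours after doxycycline. If you stay with virus, use one titrated lot in single-use aliquots.

2. Variation before selection points to the starting culture. Harvest at 70 to 80% confluence, seed single cells with 10 µM Y-27632 or CEPT overnight, and compare 25,000, 50,000 and 100,000 per cm².

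3. Loss at replating usually means handling damage. Lift with Accutase at around days five to seven, before neurites mat together, add DNase, and spin at about 200 g.

4. Low yield with little death reflects early cell cycle exit, which ASCL1 promotes. Around one neuron per iPSC is respectable, so get the extra numbers by expanding before induction.

Build the pool in weeks one to four while testing density and freezing on your current cells, then run three independent inductions in weeks five and six. Freeze just after selection in CryoStor CS10. The new pool's array results will arrive after your six weeks, so keep the current protocol available until GABA staining and firing are confirmed.

At one neuron per iPSC and 70% recovery from thawing, you'd need about 60 million starting cells. That is seven T175 flasks at 50,000 per cm², which one person can comfortably feed.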